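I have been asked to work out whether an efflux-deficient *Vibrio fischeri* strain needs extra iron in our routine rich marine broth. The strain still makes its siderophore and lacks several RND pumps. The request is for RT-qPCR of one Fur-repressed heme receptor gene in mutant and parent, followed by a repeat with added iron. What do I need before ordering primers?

My qPCR signal will come from everything that drives this promoter, and Fur may be only one input. In *V. cholerae* without its six RND pumps, growing exponentially in rich medium, CpxR raises the heme receptor gene *hutA* while other Fur targets barely move. Retained vibriobactin might trigger Cpx by robbing respiratory proteins of iron, or by binding enough iron to create a slight shortage.

I cannot assume *V. fischeri* does the same, but I should check before trusting one gene. I need primers for four Fur targets, plus *cpxP* for Cpx activity. About 130 µM dipyridyl for an hour is my starting point for showing that the targets respond. Anything elevated gets measured in parent, mutant and a *cpxR* deletion of each.

The iron repeat would settle little. Iron also quiets Cpx in the *V. cholerae* mutant, so I would anticipate a drop either way.

I will order the larger primer set, follow up iron limitation if the targets climb together, and discard any marker whose solitary rise needs *cpxR*.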